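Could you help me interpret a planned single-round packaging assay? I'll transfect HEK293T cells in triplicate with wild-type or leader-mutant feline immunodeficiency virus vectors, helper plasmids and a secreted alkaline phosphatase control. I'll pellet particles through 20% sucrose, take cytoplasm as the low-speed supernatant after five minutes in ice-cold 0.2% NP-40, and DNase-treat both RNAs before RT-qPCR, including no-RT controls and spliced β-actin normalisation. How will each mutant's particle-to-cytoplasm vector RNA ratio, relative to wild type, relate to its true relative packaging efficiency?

Each mutant's ratio should track its true relative packaging efficiency, within replicate error, so 0.2 means roughly fivefold poorer packaging than wild type.

Dividing by cytoplasmic vector RNA corrects for differences in expression, stability and export. Leaking nuclei could inflate that denominator, but to mimic a packaging defect, a mutant would need both substantial nuclear retention and extensive release of that RNA. Five minutes in ice-cold 0.2% NP-40 leaves nuclei largely intact, and the spin removes them, so minor leakage should barely move the comparison. All vectors share the same helper plasmids, alkaline phosphatase tracks transfection, β-actin corrects cellular RNA input, and your no-RT controls will reveal residual plasmid.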